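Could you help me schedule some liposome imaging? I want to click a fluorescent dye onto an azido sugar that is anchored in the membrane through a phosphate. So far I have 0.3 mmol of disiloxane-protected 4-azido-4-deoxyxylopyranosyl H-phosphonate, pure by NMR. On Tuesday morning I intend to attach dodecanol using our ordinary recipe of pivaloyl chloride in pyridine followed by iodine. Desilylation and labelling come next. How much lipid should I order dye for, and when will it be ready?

What stands out is the anomeric H-phosphonate on a silylated deoxypentose. Activation makes it a good leaving group, so pyridine may turn much of your sugar into an N-glycosyl pyridinium salt.

1. Couple in 2,6-lutidine, which is too hindered to attack readily.
2. Track aliquots by ³¹P NMR until coupling finishes, probably on Wednesday morning.
3. Oxidise with iodine in 50:1 lutidine/water, keeping pyridine out here too.

Plan on about 40%, or 0.12 mmol, before desilylation losses. I am extrapolating from a related sugar, so weigh the purified diester on Thursday before ordering dye.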